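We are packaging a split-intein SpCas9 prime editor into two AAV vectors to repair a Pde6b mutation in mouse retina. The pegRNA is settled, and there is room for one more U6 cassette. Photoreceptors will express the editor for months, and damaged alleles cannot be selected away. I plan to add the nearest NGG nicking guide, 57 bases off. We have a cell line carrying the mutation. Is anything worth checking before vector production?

Yes, look for a guide that waits for the repair. Yours also nicks unrepaired DNA, inviting simultaneous nicks and indels. On the strand opposite the pegRNA protospacer, list every target whose protospacer the repair alters or whose PAM it creates, however close. Accept NAG as well as NGG, since the reassembled SpCas9 reads NAG weakly but sometimes usefully. Try these PE3b guides in your cell line first, sequencing for repair and indels. Support for NAG is limited, so demand a gain over the pegRNA alone. Keep the 57-base guide as your fallback.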